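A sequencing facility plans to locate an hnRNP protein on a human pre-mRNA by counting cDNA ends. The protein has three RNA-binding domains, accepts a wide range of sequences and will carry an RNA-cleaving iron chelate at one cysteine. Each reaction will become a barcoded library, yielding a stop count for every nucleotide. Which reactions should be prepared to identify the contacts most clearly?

The telling detail is the combination of multiple domains and loose specificity. PTB shares it, and PTB cleaves FAS pre-mRNA at specific positions in dilute HeLa nuclear extract. An incidental observation suggests that it does so with better contrast than in buffer, for unknown reasons. Whether this protein benefits needs testing.

The test follows from the counts. At nucleotide i, stops come from both local cleavage and background. Let T(i) be the conjugate count and C(i) the count for mock-conjugated, cysteine-free protein, each scaled to invariant stops. Contrast is then T(i)/C(i). Sequencing a purified reaction more deeply estimates this ratio more precisely but cannot raise it. Changing the reaction might.

Extract can affect both terms, so four kinds of library are needed: conjugate and control in buffer, and conjugate and control in 9% nuclear extract with 1 mM ATP and 20 mM creatine phosphate. Fix the RNA and probe protein concentrations throughout, and replicate.

Resolve any change in peak positions with domain or binding-site mutants. Commit the remaining libraries to extract if contrast improves reproducibly, and to buffer otherwise.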